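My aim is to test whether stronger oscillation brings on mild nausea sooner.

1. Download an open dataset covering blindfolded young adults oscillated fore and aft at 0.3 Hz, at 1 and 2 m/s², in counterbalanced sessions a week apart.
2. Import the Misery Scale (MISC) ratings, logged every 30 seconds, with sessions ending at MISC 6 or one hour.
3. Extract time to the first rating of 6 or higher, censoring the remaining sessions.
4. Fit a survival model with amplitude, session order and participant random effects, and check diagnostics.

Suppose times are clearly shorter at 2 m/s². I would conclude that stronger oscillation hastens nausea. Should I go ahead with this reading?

I first want to check that the threshold matches the symptom. On the Misery Scale, ratings from 2 to 5 describe symptoms such as dizziness, warmth and sweating without nausea, while 6 marks slight nausea. Time to the first rating of 6 or higher therefore fits your question about mild nausea.

Next I wonder what the stopping rule does to the data. Ending sessions at 6 would distort average ratings later in the hour, because the sickest participants would disappear. Here, though, the event has already been recorded when the session stops, so nothing you need is lost. Sessions reaching an hour without nausea are censored at a fixed time, which a survival model handles properly.

Asking for a rating every 30 seconds could draw attention to symptoms, but the prompting is the same at both amplitudes. It also rounds onset times, though by too little to plausibly create a clear difference over many minutes. The blindfold removes visual cues and so changes the sensory conflict, but again it applies to both conditions. Participants can probably feel which motion is stronger, so expectation may contribute, although that is hard to separate from any felt motion and the scale ties ratings to specific symptoms.

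Could the amplitude setting alter anything else? At a fixed 0.3 Hz, doubling acceleration also doubles velocity and displacement and may increase head movement. Those are part of stronger oscillation, and your claim does not single out one of them. Habituation could carry over between visits, but the week's gap, counterbalancing and order term address it, while participant effects account for differing susceptibility.

I would go ahead as planned. I am fairly confident that clearly shorter times at 2 m/s² would carry little risk of misleading you, and would support the reading that stronger fore-and-aft oscillation hastens mild nausea in blindfolded young adults under these conditions.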